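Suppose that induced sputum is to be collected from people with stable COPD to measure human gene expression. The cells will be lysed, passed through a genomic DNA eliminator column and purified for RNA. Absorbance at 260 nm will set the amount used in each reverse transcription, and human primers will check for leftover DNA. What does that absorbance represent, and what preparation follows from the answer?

Start with the sample, which holds both human cells and bacteria. Standard extraction leaves bacterial DNA despite the column, most likely because some bacteria withstand the buffer and protect their contents. Therefore:

Apparent RNA ≈ human RNA + bacterial RNA + bacterial DNA.

Human primers cannot see the last term. Digesting it away can take six DNase rounds and cost a third to half of the total nucleic acid, and gives higher Ct values than clearing it during extraction.

To clear it there, add the recommended volume of RNeasy Plus Mini lysis buffer to one million cells. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and pass the supernatant through that kit's eliminator column. Purify the flow-through without DNase. Bacterial DNA becomes undetectable by endpoint PCR, although the bacterial RNA term remains.

Confirm this with universal bacterial primers on RNA without reverse transcription, alongside a blank and a spiked aliquot. Since beads do not achieve clearance with TRIzol, Direct-zol or TriPep, adopt the beads and kit together.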